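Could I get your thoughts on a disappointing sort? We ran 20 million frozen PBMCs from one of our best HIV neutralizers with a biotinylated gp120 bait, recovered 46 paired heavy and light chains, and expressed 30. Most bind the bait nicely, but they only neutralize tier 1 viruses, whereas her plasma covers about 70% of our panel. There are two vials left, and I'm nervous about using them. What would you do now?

I'd keep both vials frozen until you know which bait captures her neutralizing activity. Your sort probably worked, but monomeric gp120 mostly recovers antibodies to surfaces hidden on tier 2 trimers, and misses many apex and interface antibodies altogether.

Adsorb her plasma with your gp120, a stabilized trimer from a strain she neutralizes well, and blank beads, then retest against three or four tier 2 viruses. Add N160K, N332A and N279A mutants and an MPER chimera. N332-dependent activity can survive gp120 adsorption, though how often is uncertain, so check N332A and N301A/N332A in four backgrounds whatever the beads show. If only trimer depletes, use that. If gp120 also does, the right cells were probably outnumbered, so add an epitope knockout probe and select cells binding only wild type. MPER activity calls for a peptide bait.

Then sort one vial for live CD19-positive, IgG-positive cells binding the bait in two colors, dumping CD3 and CD14. Check that biotinylated trimer binds PGT145 or PGT151 with little binding by non-neutralizing antibodies, and rehearse on less precious cells. Prioritize expanded lineages with heavy mutation or long CDRH3s, and screen small-scale supernatants directly against tier 2 viruses. Your 16 unexpressed pairs deserve the same look.

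If no bait depletes, culture memory B cells at a few per well with CD40L feeders, IL-2 and IL-21 for about two weeks and screen by microneutralization. It is laborious, but needs no knowledge of the epitope.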